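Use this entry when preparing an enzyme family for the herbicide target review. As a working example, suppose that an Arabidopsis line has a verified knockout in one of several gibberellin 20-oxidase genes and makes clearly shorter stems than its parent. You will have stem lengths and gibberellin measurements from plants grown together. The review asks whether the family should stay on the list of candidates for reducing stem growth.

1. Identify which way the result points. Extra mutants are needed when one knockout leaves the endpoint intact and someone proposes dropping the whole family. In passaged Acinetobacter baumannii AB5075, losing ppk1B spares biofilm despite lowering starvation-induced polyphosphate, while a ppk1A mutant makes less biofilm. Not all labs get the same result, so check each paralog in your own material before making such a rejection. Here the first knockout already reduces stem growth, so that risk does not arise.
2. Compare mutant and parent at the same age, with tray positions randomized, because age and lighting affect height.
3. Report the difference in stem length with its confidence interval, so that reviewers can judge its size. Attach the gibberellin measurements as supporting information.
4. Describe the family as a candidate, since confirming an individual target, for example by complementation, belongs to the next stage.
5. Submit the entry without waiting for other mutants, because they are not needed for this decision. Keep the family on the list.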